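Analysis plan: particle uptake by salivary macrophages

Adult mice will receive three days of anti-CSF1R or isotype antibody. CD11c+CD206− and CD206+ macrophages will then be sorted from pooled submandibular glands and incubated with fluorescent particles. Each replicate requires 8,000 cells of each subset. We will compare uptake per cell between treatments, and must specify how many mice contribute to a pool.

Sorted samples come from whatever survives treatment. CD11c+CD206− numbers fall markedly, and laboratories report anything from relative preservation to substantial loss of CD206+ cells. Pools based on untreated yields could therefore leave wells empty, so our provisional budget will assume both are depleted.

We will pilot the identical regimen in four treated and four matched isotype mice, obtaining absolute subset counts with counting beads and checking sections. For each subset, we will calculate 8,000 × 1.5 (a safety margin) ÷ sorted yield per treated mouse. The larger result, rounded up, will set pool size.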